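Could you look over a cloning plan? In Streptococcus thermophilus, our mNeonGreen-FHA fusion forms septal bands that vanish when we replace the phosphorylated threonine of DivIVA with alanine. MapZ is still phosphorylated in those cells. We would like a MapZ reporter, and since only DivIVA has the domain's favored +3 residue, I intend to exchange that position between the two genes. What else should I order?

Order constructs that test binding outside the motif. Your exchange could leave DivIVA recruiting and MapZ invisible, since the local peptide is only part of what selects a partner in cells.

1. Before designing primers, run AlphaFold3 on the sensor with each full-length phosphorylated protein. Both may dock confidently, so inspect interfaces and predicted aligned errors for DivIVA-specific contacts, including beyond the usual binding loops.
2. Alter about two contact residues in DivIVA, the facing residues in the sensor, and both together. Compare septal enrichment. Verify phosphorylation and sensor abundance, and watch for bright aggregates that imitate lost binding.
3. Image FHA domains with different preferences in wild type and your alanine strain, checking morphology in your medium. If all need DivIVA, its site may dominate through abundance, exposure, or slow dephosphorylation.
4. Keep the exchange as a diagnostic, widened to positions −2 through +3, and confirm that both chimeras are phosphorylated.

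For the reporter, try other domains or graft the second surface plus motif into MapZ in the alanine background. Neither approach is established. Accept only bands requiring both the kinase and MapZ's threonine.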